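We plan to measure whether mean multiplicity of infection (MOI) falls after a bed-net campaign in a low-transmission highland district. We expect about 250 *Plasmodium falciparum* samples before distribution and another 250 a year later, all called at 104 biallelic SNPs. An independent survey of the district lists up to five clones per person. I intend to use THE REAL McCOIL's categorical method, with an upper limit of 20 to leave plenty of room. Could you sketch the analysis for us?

I would lower that limit before running either round. In simulated low-transmission *P. falciparum* populations, maxCOI 20 with the default starting MOI of 15 gives some single-clone samples estimates in the teens, even though they have no heterozygous calls. Most samples are estimated accurately, but the mean is inflated, and the worst errors cluster in a few datasets. If one of your rounds were affected more than the other, you could see a false decline or miss a real one.

You may wonder why the model does this. Badly overestimated samples have many missing calls, more minor-allele than major-allele calls, or both. Those patterns, or poorly fitted allele frequencies, may push estimates up. It is also possible that the sampler fails to converge from its high start. None of these is a proven cause, and the plan doesn't depend on which is right, because a cap matching the true maximum improves accuracy in simulations and the error can be spotted directly.

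1. Start with a locally realistic cap. Try 5, from the independent survey, since going too low would truncate complex infections. A cap borrowed from a field report has no established benefit, so pair it with the check in step 4.
2. Put the starting MOI within that cap, for example at 2.
3. Use identical settings for both rounds. Estimates are sensitive to the cap, so changing it could itself create a difference.
4. For the runs you will publish, plot each sample's estimate against its number of heterozygous calls. Samples with none should sit at about 1. Look for any well above that, including those pressed against the cap at 5.
5. Treat those estimates as likely artifacts, and count them in each round.

Present the two means with those counts, the cap and the starting MOI, and credit the nets with no change that rests on the flagged samples.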